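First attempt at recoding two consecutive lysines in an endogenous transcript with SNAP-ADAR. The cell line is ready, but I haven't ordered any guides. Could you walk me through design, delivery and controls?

Assuming you want arginines, target each codon's middle A. Editing the first A gives glutamate, and editing both gives glycine, so bystanders matter. The third A of AAA is silent.

I'd make guides for each codon, validate them singly, then co-transfect the best pair. Short modified guides appear to edit and then leave, so overlap needn't cause competition.

Order two or three guides per site, about 22 to 25 nucleotides, shifting the target around the center:

- Put a C opposite the target A.
- Use 2'-O-methyl throughout except for an unmodified three-base window at the target, with terminal phosphorothioates and a 5' amino linker for benzylguanine coupling.
- In one version, add 2'-O-methyl or 2'-fluoro opposite the codon's first A. This suppresses bystanders, at some cost in yield.

Induce with doxycycline for 24 hours (10 ng/ml is usual in 293 lines). Reverse transfect about 50,000 cells per 96-well with 1, 2.5 or 5 pmol total guide and 0.5 to 0.75 µl Lipofectamine 2000, using fewer cells and RNAiMAX for HeLa. Harvest RNA at 24 hours and protein at 48 to 72, depending on turnover.

Include no guide, a scrambled benzylguanine guide, your guides without benzylguanine, and a proven positive such as GAPDH. Check for interference by comparing the pair with each guide plus the GAPDH guide at equal total dose. Screen by Sanger after DNase treatment and RT-PCR, then amplicon sequence the winner to count transcripts with both arginines.

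If one site lags, shift its guide or try the hyperactive E-to-Q enzyme, rechecking bystanders. If the pair interferes, try one guide covering both codons.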